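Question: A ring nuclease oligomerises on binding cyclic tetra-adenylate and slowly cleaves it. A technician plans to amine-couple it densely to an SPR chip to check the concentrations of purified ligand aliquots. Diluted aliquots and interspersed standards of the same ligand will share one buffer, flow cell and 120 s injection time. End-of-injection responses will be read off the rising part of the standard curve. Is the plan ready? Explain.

Model answer: Two processes can remove ligand from this surface, and assigning their sum to either would exaggerate it. On a crowded chip, neighbouring subunits probably form active enzyme, so products leave alongside intact ligand. A kinetic fit would call all of this dissociation and overestimate KD.

For that error to matter, however, someone must convert the loss into a binding constant. The technician only matches responses to those of known concentrations. Cleavage may well occur, but a standard and an aliquot of equal concentration meet the same enzyme for the same time, undergo the same turnover, and give the same response. The calibration already contains the effect.

The plan is ready. Keep the dense surface for its signal, run the standards as intended, interpolate each aliquot and multiply by its dilution factor.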